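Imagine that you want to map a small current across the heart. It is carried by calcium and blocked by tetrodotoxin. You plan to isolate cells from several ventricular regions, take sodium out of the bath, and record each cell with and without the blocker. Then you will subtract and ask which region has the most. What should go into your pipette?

Most of you will say cesium, because it suppresses potassium currents. But here cesium streams out through the sodium channels, and so would potassium. Tetrodotoxin blocks that stream too, so your subtraction adds an outward current to the inward one you wanted. At the apex of the mouse left ventricle, cesium hides the calcium current entirely. Put in N-methyl-D-glucamine, which cannot cross the channel, and that apical current appears. So when you compare regions, replace pipette cesium with 150 millimolar N-methyl-D-glucamine, and give every group exactly the same solutions.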